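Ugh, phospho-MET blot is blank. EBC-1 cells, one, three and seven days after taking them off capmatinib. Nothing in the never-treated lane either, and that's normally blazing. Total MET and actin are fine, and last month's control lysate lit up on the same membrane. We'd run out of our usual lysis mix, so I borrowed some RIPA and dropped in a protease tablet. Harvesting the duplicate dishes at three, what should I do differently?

Add phosphatase inhibitors. A standard protease tablet has none, and plain RIPA usually doesn't either, so MET probably lost its phosphates during lysis. The old lysate shows that your antibody and detection work, while the blank untreated lane argues against lingering capmatinib as the explanation.

Before three, borrow PhosSTOP (one tablet per 10 mL) or an equivalent cocktail. Otherwise, use 1 mM activated sodium orthovanadate plus 10 mM sodium fluoride, added fresh alongside the protease tablet. Vanadate is the one that protects phosphotyrosine, so look for a ready-activated stock.

Put the dishes on ice, rinse once with ice-cold PBS, drain well and scrape straight into cold buffer, about 400 µL per 10 cm dish. Leave for 15 minutes on ice, spin at 14,000 g for ten minutes at 4°C, and heat an aliquot in sample buffer straight away. Freeze the rest at −80°C.

If you can't find inhibitors in time, lyse directly in hot 1× Laemmli buffer, heat at 95°C for five minutes and shear the DNA. That is also your fallback if the signal stays weak.

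With a spare untreated dish, you can confirm the cause by running protease-only RIPA alongside. Adding inhibitors won't rescue the first lysates, but they are still good for total MET.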